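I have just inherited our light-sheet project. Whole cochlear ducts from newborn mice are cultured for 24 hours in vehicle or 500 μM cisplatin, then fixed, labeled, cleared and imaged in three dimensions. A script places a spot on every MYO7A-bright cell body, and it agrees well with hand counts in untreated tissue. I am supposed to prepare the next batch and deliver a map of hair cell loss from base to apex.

What does a missing spot mean here? After this exposure, an intact hair cell can have almost no detectable MYO7A, probably because cisplatin suppresses protein synthesis. That happens in the tissue, so changing microscopes cannot fix it. The script could draw an empty map of a nearly complete epithelium, and validation on untreated samples would never warn me. I need to base the map on anatomy.

1. I will label with phalloidin, a nuclear stain, anti-MYO7A and anti-cleaved caspase-3. Some clearing solvents destroy phalloidin labeling, so I must check our protocol first.
2. I will capture everything from the bundles down through the supporting cell nuclei at constant settings, plus a high-gain MYO7A pass. If the light sheet cannot resolve cuticular plates, I will use the confocal.
3. Most importantly, I will mark a cell present wherever a bundle or cuticular plate tops an intact nucleus, even with no visible MYO7A. Empty positions count as missing, and nuclear fragmentation or caspase labeling counts as dying.
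4. I will reslice the volumes sideways, so that apoptotic supporting cells are not mistaken for the hair cells above them.
5. I will map cells per 100 μm at matched positions and plot brightness separately.

Then I can compare my counts with the script's. They should agree in vehicle samples, and any shortfall in its treated counts will indicate marker loss. I will add a group near 100 μM to show that I can detect real death. Fading can precede death at that dose, so dimness alone tells me nothing certain about fate.

I also want parallel ducts given 24 hours without cisplatin. I expect nearly restored staining, normal nuclei and steady structural counts.

The evidence for this behavior is limited to short follow-up in the neonatal basal turn. I will check the middle and apex against their own washout samples, and make no claims about function or lasting survival.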